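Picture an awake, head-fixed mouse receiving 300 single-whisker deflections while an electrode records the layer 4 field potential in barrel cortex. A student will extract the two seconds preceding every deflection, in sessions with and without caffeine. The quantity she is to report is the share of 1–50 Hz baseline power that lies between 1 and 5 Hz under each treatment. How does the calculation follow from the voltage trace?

A baseline trace is a sum of oscillations whose powers add. Summing its spectrum across a band therefore gives that band's power, P, and the required share is P(1–5 Hz) ÷ P(1–50 Hz).

When this ratio is used to predict whisker responses in awake mouse barrel cortex, it understates predictability, and the numerator needs tuning. Here no response is being predicted. The 1–5 Hz share is itself the quantity requested, so the band is correct by definition.

She should compute that ratio for each baseline, average within sessions, and compare the treatments.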